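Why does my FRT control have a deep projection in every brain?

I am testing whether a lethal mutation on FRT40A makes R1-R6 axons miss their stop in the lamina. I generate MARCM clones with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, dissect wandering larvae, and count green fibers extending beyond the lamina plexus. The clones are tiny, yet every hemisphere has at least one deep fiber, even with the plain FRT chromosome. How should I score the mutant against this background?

Best answer: That recurring fiber is probably Bolwig's nerve, the larval optic nerve. Expect it to be GFP-positive in this genotype despite Tub-Gal80, even without any clones. It normally runs past the lamina, so counting everything green adds one false overshoot per hemisphere.

Find it before you score each stack. It comes from near the mouth hooks, crosses the eye-antennal disc without having cell bodies there, and follows the stalk to the larval optic neuropil. Exclude it, then count only axons that you can trace to green cell bodies in the disc.

Next, establish identity, because R8 is supposed to reach the medulla. Senseless marks R8 nuclei, and Ro-tau-lacZ marks R2-R5, although it labels the nerve too. Score your FRT40A control identically, since a few normal R2-R5 axons near the nerve also enter the medulla.

The evidence for this labeling is limited and its cause is untested, so check some unshocked larvae of the full genotype. Those with no green disc cells should show one bundle and give zero scored axons.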